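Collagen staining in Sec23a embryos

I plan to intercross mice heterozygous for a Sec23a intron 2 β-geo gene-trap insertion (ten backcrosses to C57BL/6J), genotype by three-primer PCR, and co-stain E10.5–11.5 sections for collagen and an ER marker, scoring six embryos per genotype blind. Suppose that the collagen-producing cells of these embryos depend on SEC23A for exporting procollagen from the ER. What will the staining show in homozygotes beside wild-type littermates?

If this experiment misled despite clean genotypes and good wild-type staining, the first step to suspect would be the trap itself. Three-primer PCR establishes that the insertion is present, but cannot show whether transcripts splice around it. Enough normal SEC23A could then remain for homozygotes to look unaffected. However, an intron 2 trap removes nearly all the coding sequence from trapped transcripts, and leakage would have to sustain export in cells making procollagen rapidly. That is possible, but nothing here suggests it, and RT-PCR across the insertion or a paralogue-specific blot would reveal it. Full compensation by SEC23B is excluded by the stated dependence on SEC23A.

A second unseen failure would be an antibody that recognises only processed or assembled collagen. It would stain wild-type matrix well while missing retained precursor. Many collagen antibodies also recognise procollagen in permeabilised sections, however, and even a matrix-specific one should reveal reduced deposition.

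Finally, homozygotes might be deteriorating by collection, so that weak matrix staining reflects dying tissue. This matters for resorbing embryos, but general decline would poorly explain strong collagen accumulation in the ER of intact cells from embryos with beating hearts.

The expected result therefore stands. Homozygotes should show increased intracellular collagen staining that overlaps the ER marker, often as bright perinuclear patches or distended compartments, with weaker extracellular fibrillar staining. The difference should be clearest in cells making the most of the collagen examined, such as mesenchyme and, if included, the mesodermal layers of the amnion and yolk sac. Wild-type littermates should show mainly extracellular collagen, with only a modest ER signal from procollagen in transit.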